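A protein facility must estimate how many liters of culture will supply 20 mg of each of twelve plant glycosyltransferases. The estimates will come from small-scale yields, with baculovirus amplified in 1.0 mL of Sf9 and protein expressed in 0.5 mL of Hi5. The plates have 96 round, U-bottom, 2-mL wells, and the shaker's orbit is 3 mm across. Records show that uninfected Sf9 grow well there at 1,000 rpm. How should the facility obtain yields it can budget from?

1. The required volume is V = 20 mg/Y, where Y is yield in mg/L. A plate estimate of Y is useful only if the cells making virus and protein stay suspended, as they would in a flask.

2. Suspension is a contest between sinking and mixing. Stokes' law gives the sinking speed as v = ΔρgD²/(18μ), where Δρ is the cell's excess density, g is gravitational acceleration, D is cell diameter and μ is viscosity.

3. Infection increases D. With other terms fixed, 25% swelling multiplies v by 1.25², or about 1.6. Mixing that just holds up healthy Sf9 can therefore fail during amplification. The growth records say equally little about the larger Hi5 cells.

4. Mixing is driven by orbital acceleration, a = (2πN/60)² × d/2, with N in rpm and orbit diameter d in meters. For d = 0.003, speeds of 800, 1,000 and 1,200 rpm give 1.1, 1.7 and 2.4 g.

5. The equations do not supply the threshold. In practice, Hi5 and infected Sf9 need about 1,200 rpm in these wells. The recorded speed provides only (1,000/1,200)², or about 70%, of that acceleration. **Use 1,200 rpm for growth, transfection, amplification and expression**, without slowing to spare infected cells.

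6. That threshold rests on a single laboratory's practice, so bracket it with 1,000, 1,200 and 1,400 rpm, using Hi5 and swollen Sf9 at working volume. Inspect immediately on stopping, and count the upper liquid before and after resuspension. A ratio of after to before above one signals settling. Select a speed with no sediment, preserved viability and a dry seal. Revalidate if the well shape or orbit changes, since the flow changes too.

7. Evaporation also distorts Y, so use breathable seals, 27 °C, about 70% humidity and incubations of roughly four days or less.

8. Check titers and yields against flasks for a few enzymes, then calculate V. There is no established correction for yields from settled cultures, so remeasure those with freshly amplified virus.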